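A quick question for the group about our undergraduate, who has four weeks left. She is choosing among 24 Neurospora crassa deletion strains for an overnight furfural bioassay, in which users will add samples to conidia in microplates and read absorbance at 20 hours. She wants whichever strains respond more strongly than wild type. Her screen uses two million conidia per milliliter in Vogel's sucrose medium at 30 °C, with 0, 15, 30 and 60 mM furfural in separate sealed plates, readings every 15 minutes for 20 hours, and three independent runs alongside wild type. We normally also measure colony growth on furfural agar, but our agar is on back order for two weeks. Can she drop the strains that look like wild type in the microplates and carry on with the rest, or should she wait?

Let's start with what the agar would tell us. Colony growth mostly reflects hyphal extension over a surface, while our microplates follow germination and early growth in liquid. A deletion could affect one and spare the other, so we might well drop a strain that is sensitive on agar. That would matter if we were cataloguing furfural tolerance genes. But our users will put conidia in microplates and read them at 20 hours, so a strain that responds only on agar is no use to them.

Could the comparison itself mislead us? Furfural is volatile, but separate sealed plates keep it out of the untreated wells. Sealing limits oxygen, and separate plates can differ a little, but wild type experiences the same conditions, and three independent runs guard against a one-off plate effect. A deletion strain might also grow poorly without any furfural, but we have its own untreated wells, so we can judge its response as a proportion of that growth.

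We might also worry that the doses are so harsh, or so mild, that everything looks alike. With three doses across a fourfold range and full growth curves, we would see that directly, and nothing so far suggests it. Filamentous growth does make absorbance noisy, but a difference too small to show through three runs is unlikely to make a dependable overnight assay.

Waiting would therefore cost half her remaining time for a measurement that would not change the choice. We can be confident in letting her drop the strains whose proportional response at 20 hours matches wild type and carry on with the rest now.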